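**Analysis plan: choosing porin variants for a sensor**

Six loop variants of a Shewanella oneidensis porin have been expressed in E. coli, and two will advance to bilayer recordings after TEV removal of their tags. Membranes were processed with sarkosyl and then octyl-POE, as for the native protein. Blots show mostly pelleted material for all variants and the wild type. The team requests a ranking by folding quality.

Even the wild type is in the pellet, and every sample passed through sarkosyl. That pretreatment can make a porin expressed in E. coli unextractable, regardless of its record in Shewanella. Ranking these blots could thus discard well-folded variants.

1. Ranking will wait until each construct has been extracted from untreated total membranes alongside a sarkosyl-treated portion. Both portions will be tested in octyl-POE, 1% SB3-14 and 5% Elugent.
2. We will load matching proportions of all soluble and insoluble fractions, sarkosyl washes included. Improved recovery without pretreatment, with the detergent held constant, will select the direct route. Support for this effect is slim, so we will keep sarkosyl if it permits good recovery.
3. Each detergent will undergo a TEV digest check. SB3-14 can disable the protease, which could be mistaken for a defect in a variant.
4. Nickel chromatography and gel filtration will clear inner membrane contaminants. Purified variants will then be ranked on correct oligomer formation and a mobility difference between unheated and boiled samples, with yield breaking ties.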